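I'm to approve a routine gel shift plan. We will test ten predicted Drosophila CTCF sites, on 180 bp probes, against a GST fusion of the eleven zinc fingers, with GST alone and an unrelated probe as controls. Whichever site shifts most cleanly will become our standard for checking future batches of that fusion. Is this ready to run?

Anyone would ask whether the tag could cause a shift, but the GST lane answers that. I'm more struck by the use of an excised domain to sort candidates. Without the rest of its chain, a domain may lose contacts or shape and reject real partners. These fingers do miss sites that full-length CTCF binds, so some blanks may be genuine sites.

For that to hurt, though, I would have to read a blank as a statement about CTCF. All we want is a probe for checking this very fragment. A site that needs the whole protein would be useless for that, so passing it over is correct.

I'll approve the plan as written. We'll screen with the fingers, confirm that the controls are blank, and keep the probe with the clearest shift.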